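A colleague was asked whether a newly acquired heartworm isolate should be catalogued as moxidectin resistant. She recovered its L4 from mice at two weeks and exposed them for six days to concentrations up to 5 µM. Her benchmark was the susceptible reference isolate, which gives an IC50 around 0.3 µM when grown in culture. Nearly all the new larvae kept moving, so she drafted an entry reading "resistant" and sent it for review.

The entry is unsupported, because rearing alone could explain this result. Cultured larvae are stunted despite their motility, and host-reared ones can be around a hundredfold less sensitive. Repeat with both isolates reared in mice, using matched vehicle and 0.3, 3, 10, 30, 60 and 100 µM, after checking for precipitation. Even susceptible larvae may need tens of micromolar. That figure rests on little evidence, so measure it in the reference isolate. A high paralysis IC50 alone cannot establish resistance, which needs evidence from treated animals.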